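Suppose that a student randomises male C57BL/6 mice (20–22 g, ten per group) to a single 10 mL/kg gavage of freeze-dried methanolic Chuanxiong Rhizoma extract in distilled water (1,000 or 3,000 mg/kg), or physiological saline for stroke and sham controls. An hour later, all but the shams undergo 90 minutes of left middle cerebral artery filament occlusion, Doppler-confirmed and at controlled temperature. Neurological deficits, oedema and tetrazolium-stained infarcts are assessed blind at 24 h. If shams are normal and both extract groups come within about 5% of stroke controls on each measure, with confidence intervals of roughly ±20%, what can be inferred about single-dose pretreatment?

Randomisation and blinded assessment limit bias, Doppler monitoring confirms that ischaemia was achieved, and temperature control removes a major influence on infarct size. Normal shams indicate that the injury comes from the occlusion. The three outcomes also agree in showing almost no difference at either dose.

The extract was given in water while controls received saline, so could an electrolyte difference have hidden a benefit? A 10 mL/kg gavage is about 0.2 mL, entering roughly 13 mL of body water. Even if it were all absorbed and none excreted, plasma sodium would fall by only around 1.5%, or roughly 2 mmol/L, and the kidneys have an hour to begin clearing the load before occlusion. That is too small and brief a change to cancel meaningful protection at 24 h. Any disturbance from surgery is shared by all the stroke groups, so the comparison stands.

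The confidence intervals set the strength of the conclusion. With estimates within about 5% of control and intervals of roughly ±20%, improvements greater than about 15–25% are unlikely, while a small benefit or harm remains compatible with the data.

A single oral dose of this extract at 1,000 or 3,000 mg/kg, given an hour before occlusion, therefore produced no detectable protection against neurological deficit, oedema or infarction at 24 h in these mice, and a large protective effect of this regimen can reasonably be excluded.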